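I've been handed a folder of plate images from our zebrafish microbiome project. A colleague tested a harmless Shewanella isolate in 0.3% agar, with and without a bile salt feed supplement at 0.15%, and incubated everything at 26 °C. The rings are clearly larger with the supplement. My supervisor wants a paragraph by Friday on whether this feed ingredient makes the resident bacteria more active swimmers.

The supplement went into the agar, so I have two things that might have changed. Bile salts can loosen a 0.3% gel at just 0.1%, and the same swimmers might then make larger rings. That evidence is thin and may not hold for our product. I'll set identical beads on sterile plates at 26 °C and compare their depths after a fixed interval.

If ours softens, I'll try 3.5, 4.0 and 4.5 g/L agar and match the control by firmness, ignoring ring size. I'll also run adjacent concentrations in both media, since the pores could differ anyway.

Could I just grow cells with and without supplement, wash them and stab plain plates straight away? That solves the gel problem, and I'll do it with early readings. But the cells might recover before a ring forms, so equal rings wouldn't settle anything.

The microscope comes first, then. I'll keep cells in their respective broths and measure the proportion moving and track length over time. If Friday arrives first, I can only write that spreading increased for reasons not yet established.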